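Can cells look fine while my method distorts them? I read that the live stain SiR-actin can raise blisters on HeLa cells, probably by stabilising their actin filaments. Their shapes change, yet they may still divide on schedule, so timing gives no warning.

Likewise, fluorescent probes for the lipid PI3P tie up their target and scatter the cell's central recycling compartment. Cargo still leaves at its usual speed. In each case, one normal reading conceals what the tool has done.

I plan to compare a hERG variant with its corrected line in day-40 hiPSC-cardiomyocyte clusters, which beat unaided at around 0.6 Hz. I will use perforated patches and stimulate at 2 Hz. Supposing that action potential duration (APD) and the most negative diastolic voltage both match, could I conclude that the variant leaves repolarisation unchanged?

All my readings would come from driven cells, and an intervention common to both groups can overwrite what distinguishes them. The stimulus is my probe, and the matching voltage is my falsely comforting cargo. Pacing can hide an APD difference, probably by forestalling divergence later in diastole. At 2 Hz I could also lose the longest-APD clusters.

So I could claim similarity only among clusters following that rate. I will first record two minutes of spontaneous activity without holding current, analysing APD, upstroke velocity and take-off voltage, with cycle length checked. Then I will pace at 1 Hz, go slower where possible, and report capture for each line.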